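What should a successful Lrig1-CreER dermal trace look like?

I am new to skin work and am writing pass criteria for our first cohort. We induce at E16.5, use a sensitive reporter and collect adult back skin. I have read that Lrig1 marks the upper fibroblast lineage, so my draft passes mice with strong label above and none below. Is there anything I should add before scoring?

Remove "none below", or you may fail your best-induced mice. The territory you see depends on how well recombination worked. At low efficiency, you mostly get arrector pili and dermal papilla. At high efficiency, papillary dermis is positive, the dermal sheath is rich in label, and reticular fibroblasts are marked as well. Even the largely negative fat layer holds a labelled Sca1+ cell here and there.

Find out which case you have from a pilot litter, as dose will not settle it. Base your leakiness criterion on animals that never received tamoxifen. Then count PDGFRα+ cells in each compartment of each mouse and report the proportion that are reporter-positive. Give sheath cells and mature adipocytes separate columns, and compare skin at the same hair cycle stage. If you need to distinguish the lineages, add an E16.5 Dlk1-CreER trace, which should stay deep in adult telogen skin.

I would avoid any fixed ceiling for reticular label. The evidence is too thin to support one, so establish the range in your own colony.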